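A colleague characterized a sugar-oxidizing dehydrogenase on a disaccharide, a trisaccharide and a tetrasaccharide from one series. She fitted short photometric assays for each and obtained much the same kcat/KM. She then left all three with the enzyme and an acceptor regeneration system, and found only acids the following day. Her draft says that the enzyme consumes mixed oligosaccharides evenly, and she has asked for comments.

The claim needs measurements taken while the mixture is only partly converted. Her endpoint would look the same whichever sugar went first, and separate assays can underestimate an advantage for longer chains. Even matching individual time courses would leave the question open. I suggest the following work.

1. Prepare each sugar alone and an equimolar mixture, all in triplicate, with the intended acceptor system. Reasonable starting conditions are 5 mM of each sugar, 0.2 mM benzoquinone and a threefold excess of laccase activity in 10 mM ammonium acetate.
2. Use about 1 mU of dehydrogenase per micromole of reducing ends. The mixture therefore needs triple the amount of both enzymes.
3. Take samples at 1, 3, 7 and 24 hours, moving them earlier if a pilot finishes quickly.
4. Measure all sugars and acids by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. Make acid standards by complete oxidation with an oligosaccharide oxidase and catalase.
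5. For quick screening, use negative-mode electrospray mass spectrometry with ammonium chloride. The deprotonated acid lies 20 m/z below the sugar's chloride adduct. Estimate conversion from peak heights as acid/(acid + sugar), and calibrate against chromatography, since midway readings can be roughly 20 percentage points too high.
6. Verify that sugar plus acid is constant for every length, because hydrolase contamination also removes long chains.
7. Turn the fractional conversions, f, into selectivities with ln(1 − fA)/ln(1 − fB), and compare these with the kcat/KM ratios, considering both errors. Simple competition gives a steady value. If it drifts, test the effect of added acids.

The concern rests on narrow, largely semi-quantitative evidence for chains of two to four residues, so her enzyme may yet prove even-handed. Meanwhile, the draft should state that the separate efficiencies are similar and that earlier consumption of longer chains remains possible.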